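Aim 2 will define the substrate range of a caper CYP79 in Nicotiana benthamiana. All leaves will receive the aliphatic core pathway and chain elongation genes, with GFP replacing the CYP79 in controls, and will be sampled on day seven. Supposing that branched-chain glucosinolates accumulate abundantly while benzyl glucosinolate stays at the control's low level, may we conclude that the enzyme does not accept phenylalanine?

Review: Poor expression, the usual objection to a negative result, would be answered by the abundant branched-chain products.

My concern is that "no higher than the control" is being read as "no contribution". That inference fails whenever the thing being tested can switch off the process responsible for the control's signal.

The GFP leaves presumably owe their benzyl glucosinolate to host oximes. Limited evidence shows that a vigorous CYP79 can abolish this background, with competition an unproven explanation. Your enzyme would be vigorous, so every bit of the remaining signal might be its product, and the aim would report too narrow a range.

Please describe that outcome as inconclusive, and drop the assumption of a steady background. Add an active enzyme that doesn't use phenylalanine, such as CYP79D2, holding downstream genes and strain doses constant. Present candidate values without subtraction, beside both controls and the detection limits. A signal that survives with your enzyme but not with comparably active CYP79D2 would justify a microsomal oxime assay on phenylalanine alone. The profile is also conditional on the accompanying genes, so test both core pathways, and move chain elongation, which may sharply reduce benzyl glucosinolate, into a separate treatment.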